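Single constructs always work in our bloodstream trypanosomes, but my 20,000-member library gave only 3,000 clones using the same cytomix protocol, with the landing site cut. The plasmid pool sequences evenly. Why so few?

The cytomix protocol is the likeliest limit. A single construct needs only one surviving clone, so it hides poor efficiency, and conventional electroporation is very inefficient in bloodstream forms. Cutting the landing site helps integration, but can't compensate for poor delivery or survival.

Switch to an Amaxa Nucleofector, using Tb-BSF buffer or Human T Cell solution with X-001 or Z-001. Start with 30 to 50 million cells, harvested at about a million per mL or below, and 10 µg of linearised library in 100 µL. Transfer immediately into warm medium and add drug after about six hours.

The next suspect is timing of the cut, since cells cut long before the donor arrives die or repair the site. With inducible I-SceI, induce about three hours beforehand. Also check that the pool is fully linearised and that the enzyme doesn't cut within your inserts.

One pilot will separate these possibilities. Compare both methods with and without cutting, including a trusted single construct, and count clones by dilution plating. Little gain from cutting implicates the nuclease or landing site, while a deficit confined to the library implicates its preparation or toxic inserts.

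Your 3,000 clones cover at most 14% of the library. You need about 60,000 for 95% representation, and I'd aim for at least 200,000, or more for quantitative screening. Use the pilot yield to set the cuvette number, pooling several days' transfections if necessary. If that number is impractical, try Lonza's Basic Parasite Nucleofector kit with its own cuvettes. It can be much more efficient than Tb-BSF in Leishmania, but the gain in bloodstream forms is less certain, so compare them side by side first.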